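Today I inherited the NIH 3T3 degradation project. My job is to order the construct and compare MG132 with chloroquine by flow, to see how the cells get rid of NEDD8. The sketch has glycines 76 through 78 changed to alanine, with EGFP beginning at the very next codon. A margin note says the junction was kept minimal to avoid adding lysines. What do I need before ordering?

I need a linker in that sketch. This seamless junction would leave EGFP almost dark in our cells, and I would overlook most of what either drug rescues. Eight residues can bring the light back with degradation still fast, even when one is lysine. Only one linker has been tried, so I should test mine. After three hours of 10 µM MLN7243, I will take treated minus untreated fluorescence over treated minus untreated band intensity. If that is severalfold below a trusted destabilized GFP on the same blot, I will change linkers.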